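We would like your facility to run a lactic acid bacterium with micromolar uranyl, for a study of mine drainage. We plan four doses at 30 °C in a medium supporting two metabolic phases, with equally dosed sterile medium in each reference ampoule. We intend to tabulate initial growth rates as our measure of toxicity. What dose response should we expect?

Any background heat from the uranyl will be subtracted by your references.

Our concern is that a single measure will represent a response that changes as it unfolds. Unaffected or opposing parts then make the whole seem quiet. In sequence-learning tests, people adapt quickly to a new order of key presses, so a block average probably understates their first disruption.

In your case the quiet stretch is likely to come first, and the initial rate also blends maximal rate with nutrient saturation. Expect a nearly flat dose response, easily mistaken for tolerance. The evidence is limited, but uranyl can raise the second phase's half-saturation constant about tenfold while roughly tripling its maximal rate. Those shifts partly compensate, so even one rate for that phase would mislead.

Please let us record through both phases and plot heat flow against cumulative heat. We will split the curves using their peaks and shoulders, then fit maximal rate and apparent affinity for each phase. Tabulate both against the control's matching phase at every dose.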